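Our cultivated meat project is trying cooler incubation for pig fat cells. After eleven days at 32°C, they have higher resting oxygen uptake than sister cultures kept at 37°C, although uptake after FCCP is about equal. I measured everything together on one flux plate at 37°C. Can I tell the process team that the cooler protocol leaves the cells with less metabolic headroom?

Your 32°C cells were measured five degrees above the temperature they had adapted to. In mouse fat cells adapted to 31°C, such warming can erase a lead in maximal respiration while sparing the basal increase, so matching peaks cannot establish that adaptation cost any headroom.

Whether pig cells do this needs checking. Measure both cultures together at 32°C and again at 37°C, using fresh wells. Correct for rotenone/antimycin-resistant uptake, and calculate headroom as maximal minus basal respiration. If the cooler culture's maximum pulls ahead only at 32°C, your original plate probably concealed a gain.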